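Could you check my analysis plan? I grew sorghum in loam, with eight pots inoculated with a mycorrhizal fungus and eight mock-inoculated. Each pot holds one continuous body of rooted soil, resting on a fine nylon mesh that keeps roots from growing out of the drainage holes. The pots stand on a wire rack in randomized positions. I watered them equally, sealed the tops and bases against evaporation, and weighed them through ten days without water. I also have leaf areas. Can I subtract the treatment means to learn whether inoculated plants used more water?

Yes, subtraction answers your question. Mesh complicates such comparisons when it separates two bodies of soil. Drying loam can lose hydraulic contact with it, stranding water on the far side in controls, so that hyphae get credit for merely restoring the connection. Your mesh lies beneath all the soil, and no water has to cross it to reach a root. You have no barrier to calibrate.

1. For each pot, subtract the final mass from the mass just after sealing. One gram lost is about one milliliter transpired.
2. Confirm that starting water contents were similar between treatments.
3. Subtract mean control loss from mean inoculated loss, and report a Welch 95% confidence interval, with pots as replicates.
4. Plot loss over time, since both groups could reach the same dry endpoint at different speeds.
5. Repeat the comparison with leaf area as a covariate, because larger plants usually use more water.

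Report the result as the effect of inoculation on plant water use. Pot weights alone cannot tell you how much of that water traveled through hyphae.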